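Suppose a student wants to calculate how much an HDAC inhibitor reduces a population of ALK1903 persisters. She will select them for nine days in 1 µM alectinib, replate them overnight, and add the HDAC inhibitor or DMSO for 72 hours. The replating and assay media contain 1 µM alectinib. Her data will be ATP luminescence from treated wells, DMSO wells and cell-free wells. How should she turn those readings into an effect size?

Begin with what the control represents. Had she withdrawn alectinib and wanted to claim killing with ALK active, she would need to measure its phosphorylation, which stays low in these persisters a day after withdrawal. Her media contain alectinib throughout, however. The DMSO wells represent continued ALK inhibition, and there is no washout to verify.

Each reading is a background B plus light proportional to the number of living cells N, so L = B + kN. The cell-free wells supply B.

If each well starts with n cells, and these change by a factor g under alectinib alone, the DMSO wells give V = B + kng. Adding the HDAC inhibitor multiplies the final population by a further factor f, so the treated wells give T = B + kngf.

Subtracting the background and dividing cancels k, n and g:

f = (T − B) / (V − B).

She should calculate f within each plate, average it across independent preparations, and report 100 × (1 − f) as the percentage loss of ATP-based viability from adding the HDAC inhibitor to continued alectinib.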